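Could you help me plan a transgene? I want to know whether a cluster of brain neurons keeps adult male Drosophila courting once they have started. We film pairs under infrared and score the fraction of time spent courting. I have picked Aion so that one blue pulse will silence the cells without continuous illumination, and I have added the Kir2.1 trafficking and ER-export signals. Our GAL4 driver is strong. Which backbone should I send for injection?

Most people would copy a 20xUAS opsin vector. That is the validated start for KCR1, but with these signals it can make Aion impair behavior before activation, so you would underestimate the neurons' role. Start with 5xUAS, such as pUAST-attB.

That advice rests on one larval neuron type, so check your males. Compare unlit, retinal-fed males carrying both transgenes with driver-only and effector-only controls. If courtship differs, exclude stray light, close the channel with 595 nm light, and retest. If the deficit persists, lower expression, for example with a weaker driver.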